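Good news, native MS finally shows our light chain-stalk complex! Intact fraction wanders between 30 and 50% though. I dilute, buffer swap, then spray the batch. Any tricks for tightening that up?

My best bet is that the complex dissociates after dilution, so each sample reads differently depending on how long it has waited. Plot intact fraction against time since dilution, or spray one sample immediately and again at 15, 30 and 60 minutes. A decline points to dissociation, while jumps between needles point to the spray.

1. Change the order. Buffer swap the concentrated stock, then dilute each aliquot just before spraying, with a fixed delay. Try 5 to 10 µM final, and check the concentration after exchange, since recovery varies.

2. Standardize the spray. Keep tip size and position consistent, use the lowest stable voltage, and reduce cone and collision voltages until the intact fraction plateaus. Unusually highly charged free light chain alongside charge-stripped stalk indicates gas-phase breakup.

3. Keep the buffer constant. Start with fresh 150 to 200 mM ammonium acetate near pH 7. It buffers poorly there and can acidify in the needle, so acquire over the same early window each time.

Run three independent dilutions, summing all charge states the same way. If the fraction is steady but low, titrate in extra light chain, with an unrelated protein as a control for nonspecific binding. If it still wanders, check the stock by SEC-MALS and spray freshly isolated complex.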